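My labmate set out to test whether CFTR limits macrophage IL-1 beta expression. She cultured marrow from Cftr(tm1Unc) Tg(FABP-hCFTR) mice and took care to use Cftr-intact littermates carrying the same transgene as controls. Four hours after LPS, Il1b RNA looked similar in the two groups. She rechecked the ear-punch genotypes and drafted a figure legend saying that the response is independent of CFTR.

The legend goes beyond the data, because probably neither culture lacked CFTR. The human rescue gene, although designed for the gut, is transcribed in this strain's macrophages at about the level of the normal mouse gene. Matching the controls leaves it in both groups, and ear punches say nothing about its expression.

The essential revision is a change of donors. She should use nulls without gut correction and their wild-type littermates. If bowel obstruction rules that out, she can delete floxed Cftr with LysM-Cre, use Cre-matched controls, and measure deletion efficiency.

She should then examine the mature macrophages, testing DNase-treated RNA separately for the disrupted mouse region and for human CFTR. Wild-type macrophages and CFTR-expressing human epithelial cells provide positive controls, while omitting reverse transcriptase reveals DNA contamination. An antibody recognizing both species extends the check to protein.

Meanwhile, the legend should say that the cells lack mouse Cftr but probably express human CFTR. It should not claim that the transgene normalized Il1b, since functional rescue has not been demonstrated.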